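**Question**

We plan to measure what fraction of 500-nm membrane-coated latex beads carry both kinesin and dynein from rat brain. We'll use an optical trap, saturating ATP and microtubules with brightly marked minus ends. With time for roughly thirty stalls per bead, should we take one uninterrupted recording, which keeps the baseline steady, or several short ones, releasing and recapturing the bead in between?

**Best answer**

Most people would worry about confusing the two directions, but your polarity marks take care of that.

I'd look instead at what stays constant during the long recording: all thirty observations come through one arrangement of the sample. Readings taken that way can agree beautifully while leaving out whatever would change under another arrangement. Retinal imaging has a similar problem of inference. Two ways of grouping photons can each pass their fit checks yet give different fluorescence lifetimes, possibly because sparse counts miss the slow end of the decay.

Your constant is the side of the bead facing the microtubule. Only motors on about 8% of the surface can reach it, and those engaged, together with the coverslip, probably stop the bead turning. You can't rely on diffusion through the lipid to make up for this. The long recording would severely undercount beads carrying both.

Take the short recordings, because the independent trial is the placement. Allow about 45 seconds for activity and record a few stalls. Lift the bead clear of the microtubule and coverslip, turn off the trap briefly while watching it tumble, then return it to the same microtubule. Stop once it has stalled clearly in both directions. To miss fewer than 5%, allow six active placements if the directions are equally common, or fourteen if they split 80:20.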